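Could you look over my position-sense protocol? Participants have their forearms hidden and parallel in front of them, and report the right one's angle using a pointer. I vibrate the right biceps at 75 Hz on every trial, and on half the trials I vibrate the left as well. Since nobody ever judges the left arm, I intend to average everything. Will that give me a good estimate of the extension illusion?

Keep the two trial types apart. When forearms are aligned, vibration of the unjudged biceps cuts the illusion by around 2–3°, about a fifth, so your average would blend different conditions. Use the right-only trials for your estimate, and subtract each person's two-arm illusion from their one-arm illusion to measure the reduction. Then repeat both types in random order, at least three times each, with the left forearm swung 90° outward at unchanged elevation. The reduction should nearly vanish. Trust your own paired differences over my figures, which have a narrow evidence base.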